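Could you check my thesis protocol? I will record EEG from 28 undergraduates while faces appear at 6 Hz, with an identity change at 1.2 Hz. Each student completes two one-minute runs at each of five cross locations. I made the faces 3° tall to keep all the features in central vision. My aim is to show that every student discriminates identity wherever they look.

Raise the face height to at least 6.7° before recruiting. At 3°, the identity signal is so weak that perhaps four of your 28 students would pass at every location. Most would pass at some and fail at others, and even central fixation would miss about half. Detection levels off near 6.7°, where roughly two thirds should pass throughout. That estimate is loose, so pilot it, and lengthen the runs if you need more.

For each student and location, pool occipitotemporal channels and sum spectral segments around the oddball harmonics seen in the group spectrum, skipping multiples of 6 Hz. Estimate noise from about 20 surrounding bins, dropping the adjacent and two most extreme bins. Count a detection when (target − noise mean)/noise SD exceeds 1.64. A clear 6 Hz peak cannot tell you that the faces were large enough.

Repeat any mixed result before interpreting it, because noise near threshold can imitate an effect of gaze position.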